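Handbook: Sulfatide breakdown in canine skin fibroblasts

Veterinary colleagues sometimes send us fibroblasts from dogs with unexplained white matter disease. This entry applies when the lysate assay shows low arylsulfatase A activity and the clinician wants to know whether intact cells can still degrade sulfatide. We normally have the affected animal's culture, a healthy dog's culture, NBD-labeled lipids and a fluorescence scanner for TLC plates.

Deliver the sulfatide with FuGENE HD, then look for its products in the chase medium. Loading on albumin and extracting only cells weakens the signal twice, through poor uptake and through loss of exported product.

1. For each subconfluent 35 mm dish, dissolve 5 nmol dried NBD-sulfatide in 1.5 µL methanol and mix in 1.5 µL FuGENE HD. This cationic reagent probably binds the anionic lipid as it would DNA. Other transfection reagents are not equivalent.
2. Pilot the mixture beside albumin, comparing viability and cell-associated label per milligram of protein. The roughly three- to fourfold gain rests on limited evidence and is unmeasured in fibroblasts. Settle complexing time, serum content and reagent ratio now.
3. Add the mixture to cells in medium lacking phenol red, which lowers background. Incubate for 6 hours at 37 °C.
4. Wash, and check by microscopy for perinuclear vesicles, because extracts also include lipid stuck to the surface. Label can reach the Golgi within about four hours, so do not assume it is all lysosomal.
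5. Chase in fresh medium for 18 hours and keep this medium. It holds most of the labeled products.
6. Pass it through a conditioned C18 column, wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry. This desalts and concentrates the lipids.
7. Redissolve and separate by TLC in chloroform/methanol/acetic acid (190:9:1). Run NBD-labeled sulfatide, galactosylceramide and fatty acid alongside to identify the bands.
8. Scan at about 473 nm excitation and 537 nm emission, which can reveal roughly 10 fmol per band.
9. Compare with the healthy culture, which should release products. Check for galactosylceramide as well as fatty acid, because some cell types release the latter without arylsulfatase A, apparently by direct deacylation.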